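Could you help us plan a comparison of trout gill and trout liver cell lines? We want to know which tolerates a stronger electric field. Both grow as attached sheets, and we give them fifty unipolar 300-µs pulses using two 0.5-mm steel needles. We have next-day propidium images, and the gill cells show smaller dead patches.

Those smaller patches might reflect faster repopulation after dead cells detach, which exaggerates tolerance. Your long pulses may also cover the cathode with field-distorting gas.

Repeat both lines with the cathode enlarged to 1.2 mm, staining after 2–4 hours. Measure radius r from the thin anode's center, perpendicular to the electrode pair. Compare thresholds as V × e(r), where V is applied voltage and e(r) is the new geometry's simulated field per volt.

Findings elsewhere are mixed, so confirm that bubbling is absent and check when each line's lesion peaks after resealing.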